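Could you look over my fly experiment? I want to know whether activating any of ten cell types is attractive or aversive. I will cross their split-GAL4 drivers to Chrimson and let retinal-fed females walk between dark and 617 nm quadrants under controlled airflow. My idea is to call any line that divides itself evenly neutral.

Add one cross, empty split-GAL4 to your Chrimson stock, and interleave those flies with your lines in the same arena. They are attracted to red light, whereas empty conventional GAL4 controls are not, so an even division could conceal aversion.

Score each group as (flies in light − flies in dark) / total, then subtract the control mean from each line's mean. A lower line might just lack the control's bias, so check that the gap shrinks without retinal before claiming avoidance. Choose your hits by their difference from empty split-GAL4.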